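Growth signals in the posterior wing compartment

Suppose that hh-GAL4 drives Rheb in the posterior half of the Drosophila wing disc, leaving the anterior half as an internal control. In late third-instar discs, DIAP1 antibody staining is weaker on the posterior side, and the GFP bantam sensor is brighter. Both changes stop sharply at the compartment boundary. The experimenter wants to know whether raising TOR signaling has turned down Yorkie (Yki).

High TOR lowers both DIAP1 protein and bantam activity without detectable Yki loss. Both oppose apoptosis, so a death-promoting response could lower them together. Measure fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 reporter, confirming that Yki knockdown dims each. Claim inhibition only if reporters fall, and resolve conflicts by chromatin immunoprecipitation at target enhancers. Steady reporters favor a Yki-independent route, although evidence for that route remains limited. Apply the same tests under TOR inhibition, which makes pouch Yki more nuclear and less phosphorylated even as its binding and output decline.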